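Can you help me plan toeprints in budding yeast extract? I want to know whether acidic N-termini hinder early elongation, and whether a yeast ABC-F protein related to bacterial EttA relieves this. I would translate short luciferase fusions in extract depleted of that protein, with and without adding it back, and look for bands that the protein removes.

Blank lanes would not exclude a site. In purified E. coli reactions, some EttA-responsive motifs give no toeprint without EttA, while 5 µM ATPase-deficient EttA-EQ2 reveals them. Whether yeast behaves similarly is an open question.

Check first that your protein raises luciferase output. If so, pilot its equivalent ATPase mutant as a third treatment. EttA-EQ2 also traps initiation, so map your start codon toeprint, and repeat every treatment with the acidic residues changed to Asn or Gln. Pursue only bands that those changes eliminate, and keep responsive fusions even without one.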